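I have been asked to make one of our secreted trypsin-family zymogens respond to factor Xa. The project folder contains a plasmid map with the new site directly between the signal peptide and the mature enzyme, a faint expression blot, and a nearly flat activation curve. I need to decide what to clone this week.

Calling this a bad site could blame it for a scaffold defect. Without an acidic propeptide, both expression and activity after cleavage can fall sharply. I will therefore insert trypsinogen's acidic enterokinase propeptide between the signal peptide and the site, making sure factor Xa cuts exactly at the mature N-terminus. That cut will remove the addition too. The benefit is unproven for this activator, so I will prepare both versions together and compare yield and activity per milligram separately. My assays must be free of enterokinase, which could also switch it on.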